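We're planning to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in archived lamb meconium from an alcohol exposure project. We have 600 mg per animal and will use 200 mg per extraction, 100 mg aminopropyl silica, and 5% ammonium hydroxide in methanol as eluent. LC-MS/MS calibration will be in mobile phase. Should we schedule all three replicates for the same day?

That would commit all your material to comparing a crude extract with clean standards. Extracts contain bystanders that can reduce the target's signal equally in every replicate. DNA repair enzymes can look feeble in nuclear extract, for example, probably because other proteins occupy the DNA they should act on.

Human meconium gives large interferences with your eluent. I suspect lamb meconium will too, in which case you could exhaust the archive on three closely agreeing underestimates.

Schedule a pilot on spare lamb meconium first. With human material, ammonia in acetonitrile elutes EtS and leaves EtG and interferences bound, ready to be separated with acid. Try 1 mL each, in order, of 5:95 ammonium hydroxide (25% stock)/acetonitrile for EtS, 1% formic acid in methanol for interferences, plain methanol, and, after drying, 3% formic acid in methanol for EtG.

Evaporate and assay every fraction from spiked material separately. If EtG appears in the 1% wash, reduce its strength or volume. Also spike blank extract after cleanup and compare it with solvent, which should reveal any remaining suppression. Book the replicates once the separation holds, with calibrators made in lamb meconium.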